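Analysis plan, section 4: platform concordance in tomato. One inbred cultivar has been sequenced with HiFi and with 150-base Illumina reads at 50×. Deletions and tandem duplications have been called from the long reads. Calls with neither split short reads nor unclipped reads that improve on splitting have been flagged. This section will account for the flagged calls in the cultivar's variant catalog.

A quick report would label these junctions identical to the reference, misclassifying any that are distinctive but badly sequenced. Such junctions dominate among unsupported human duplications, while tomato proportions are uncertain.

We will therefore take two measurements on verified long-read allele consensuses. Distinctiveness is the fraction of 150-base breakpoint windows aligning better once the variant alone is added to the reference. Clean coverage is the number of real reads crossing without errors, benchmarked against supported calls. Distinctiveness below 0.3 will indicate an uninformative junction. Values of at least 0.5 with clean coverage under five will suggest poor sequencing.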